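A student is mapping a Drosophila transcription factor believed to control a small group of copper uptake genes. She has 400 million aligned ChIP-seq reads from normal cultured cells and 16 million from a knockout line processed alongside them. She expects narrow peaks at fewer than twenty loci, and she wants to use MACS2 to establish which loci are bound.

**Question 1. Which reads should she give the peak caller, and why?**

She should supply about five random ChIP subsets, one at a time, each near the control's depth or up to about 1.5 times it. Her libraries differ 25-fold. MACS2 compensates by scaling, but scaling counts is different from drawing fewer reads, and the entire library may reveal only about half as many peaks. The cause is uncertain, although duplicate removal may limit peak height while background keeps accumulating.

For 20 million reads, the fraction is 20/400 = 0.05. She runs `samtools view -b -s 1.05 chip.bam > sub1.bam` on the file that still contains duplicates, then repeats with seeds 2 to 5 before the decimal point. She calls every subset, and the entire library, against the knockout at q = 0.05. Because the effect is known from just one factor and an old MACS2 release, she needs this comparison. If the entire library yields less, it should not define her confident set.

**Question 2. How can she tell whether her short list merely reflects a strict cutoff?**

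She estimates fragment length, L, by strand cross-correlation and calls each subset again using `-p 0.001 --scale-to large --nomodel --extsize L`. This should admit hundreds of candidates or more, mainly false. She then runs irreproducible discovery rate (IDR) analysis on all ten pairs, keeping peaks that consistently pass 0.01. A match with the default subset calls suggests that the cutoff is not responsible. A mismatch means she should vary the subset depth and seek a stable list.

**Question 3. What remains before she reports the sites?**

Weak sites can still escape, so she views both tracks around other copper genes and lists any additions separately. She confirms binding with a biological replicate or ChIP-qPCR against the knockout, because all her subsets share one library's artifacts. With so few sites, under 1% of reads in peaks and a normalized strand coefficient below 1.05 are expected. Relative strand correlation is a better guide to quality.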